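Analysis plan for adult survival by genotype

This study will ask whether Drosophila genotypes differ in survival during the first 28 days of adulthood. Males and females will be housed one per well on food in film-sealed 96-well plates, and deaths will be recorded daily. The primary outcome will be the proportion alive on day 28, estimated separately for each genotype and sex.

The primary comparison will include only groups maintained on a common transfer schedule, with fresh plates every 2–3 days as the default. Giving everyone weekly changes would not ensure a fair comparison. That routine reduces four-week survival in Oregon-R and Canton-S males while w1118 tolerates it, so sensitivity to housing could be misread as a difference in natural longevity.

Any move to weekly changes will require a preliminary four-week run of every genotype and sex under the study's conditions. Each will have no fewer than two plates per schedule, with deaths counted on shared dates. Weekly changes will be accepted only if survival is high and similar under both schedules in every group. A deficit on weekly plates will rule them out regardless of its explanation.

We will estimate Kaplan–Meier survival, censor escapes and account for shared plates when calculating uncertainty. Conclusions will cover 28 days, as claims about total lifespan would call for parallel vial cohorts. The first cohort will proceed with all genotypes transferred every 2–3 days.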